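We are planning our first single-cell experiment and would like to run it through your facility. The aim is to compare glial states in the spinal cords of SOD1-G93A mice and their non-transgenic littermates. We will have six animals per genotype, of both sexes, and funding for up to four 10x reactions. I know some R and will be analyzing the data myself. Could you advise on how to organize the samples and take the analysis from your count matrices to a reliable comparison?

I would run four pools of three mice, with every animal individually labeled, because your statistical replicates are the mice. Put both genotypes and sexes in each pool, aiming for three males and three females per genotype overall. Littermates cannot reliably be separated by SNPs, so the labels are essential.

For adult cord, I'd use nuclei from the frozen lumbar enlargement with nuclear hashtags, targeting about 15,000 per reaction at 25,000 to 40,000 read pairs each. Pilot the myelin removal and hashing on spare tissue, since nuclear labeling can be uneven. If it is poor, probe-based 10x Flex offers built-in sample barcodes, though it needs separate costing and custom probes for human SOD1. If microglia are the priority, use whole cells dissociated cold or with transcription inhibitors, as nuclei capture some activation genes poorly.

Choose one age, such as about 100 to 110 days for symptomatic high-copy mice, depending on background. Check transgene copy number, since copy loss delays disease, and balance genotypes across preparation days.

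In Seurat, assign animals with HTODemux, remove remaining doublets with scDblFinder, and consider SoupX for ambient RNA, keeping the raw matrices for that purpose. Inspect quality per animal, log-normalize, cluster on about 30 PCs and annotate the major types. Then subcluster microglia, astrocytes and oligodendrocytes separately, using Harmony on pool only if needed. Leave mitochondrial, ribosomal and sex genes out of the variable features, along with Gm42418, Malat1, Cmss1 and Cdk8, which can shift across a whole library and distort subclusters. Leave out Sod1 and its pseudogenes too, since transgene reads assigned to them can separate cells by genotype alone.

For the comparison, sum raw counts per mouse within each cell type and use edgeR or DESeq2 with sex and genotype in the model, adding pool if it shows an effect. Aim for at least 20 to 50 nuclei per mouse per type, and compare state proportions with propeller. Testing individual cells as replicates greatly inflates significance, and you will have little power for sex-specific effects.

Increased microglial Apoe and astrocytic Gfap make good positive controls. Keep adjacent cord for histological validation, and practice on the multi-sample chapters of Bioconductor's free Orchestrating Single-Cell Analysis book while the mice age.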